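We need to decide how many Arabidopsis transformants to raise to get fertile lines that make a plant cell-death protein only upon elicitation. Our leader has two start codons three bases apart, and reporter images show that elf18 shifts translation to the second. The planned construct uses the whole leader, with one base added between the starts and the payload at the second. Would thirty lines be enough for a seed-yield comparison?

Rebuild the junction before raising any lines. Alongside the frameshift, give the first start a strong, adenine-rich Kozak context and add 15 spacer nucleotides, making the gap 19. Otherwise, ribosomes slipping past that start will make death protein at rest, risking lesions and poor seed set however many lines you grow.

Use both changes, since each alone can leak and induction can withstand the pair. Only one leader supports this design, so immunoblot mock-treated and elicited pilot lines, then size the yield comparison from the fraction that are clean and inducible.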